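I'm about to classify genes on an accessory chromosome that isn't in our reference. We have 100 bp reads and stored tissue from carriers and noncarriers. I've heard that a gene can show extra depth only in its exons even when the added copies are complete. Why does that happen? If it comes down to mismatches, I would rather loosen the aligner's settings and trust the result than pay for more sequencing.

The cause has not been established. One possibility is that the copies' introns differ too much from the reference for short reads to align. Long reads can show more variation in such introns than in the exons, which fits the idea, but nobody should treat that as a direct test. If your introns stayed flat under looser settings, you still couldn't conclude that they were absent.

Pay for long reads. They can reveal retained introns without your having to know why short reads missed them.

Use tissue from the same carriers and noncarriers, and compare depth after dividing by each sample's genome-wide mean. Run NGM-LR for coverage across the gene. Then run the splice-aware aligner GMAP separately, because standard long-read alignment can lose real retrocopies. Keep both outputs, as GMAP will probably leave most ordinary reads unmapped.

Call intron-containing copies where the carrier excess spans introns and exons, and retrocopies where it is limited to exons joined directly. Where you find both intron excess and direct joins, call a mixture. List the remaining candidates as having amplified exons.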